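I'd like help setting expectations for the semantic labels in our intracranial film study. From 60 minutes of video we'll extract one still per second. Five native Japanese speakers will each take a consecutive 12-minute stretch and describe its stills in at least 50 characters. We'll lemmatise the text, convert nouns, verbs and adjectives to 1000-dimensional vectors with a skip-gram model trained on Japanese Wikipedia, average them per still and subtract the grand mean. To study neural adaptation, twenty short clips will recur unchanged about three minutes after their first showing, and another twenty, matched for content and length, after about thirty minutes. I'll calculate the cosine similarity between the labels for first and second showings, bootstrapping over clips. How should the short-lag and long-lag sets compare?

The repeated clips are identical, so labels that depended only on content would match equally well at both lags. Free descriptions also reflect the writer's vocabulary and choice of what to mention. That would affect both sets alike if annotators were spread evenly across them, but here each person covers one consecutive 12-minute stretch.

A repeat after three minutes falls within the same stretch roughly three quarters of the time, assuming evenly placed clips. A repeat after thirty minutes always goes to someone else. You would mostly be comparing a person's agreement with themselves, perhaps helped by remembering their earlier wording, against agreement between two people.

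Embeddings soften differences between synonyms, but they cannot reconcile one person describing a woman's expression with another describing the room. Subtracting the grand mean leaves individual habits in place, and bootstrapping over clips preserves the bias.

To remove it, have all five annotators describe each unique still in shuffled order, average their vectors, and assign the same label to both showings. Otherwise, label differences could be mistaken for lag-dependent neural adaptation.

As designed, expect higher cosine similarity for the short-lag set, by an amount that depends on how much your annotators differ, with short-lag pairs that cross an annotator boundary resembling the long-lag pairs. That gap would reflect who wrote the descriptions and would say nothing about adaptation.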